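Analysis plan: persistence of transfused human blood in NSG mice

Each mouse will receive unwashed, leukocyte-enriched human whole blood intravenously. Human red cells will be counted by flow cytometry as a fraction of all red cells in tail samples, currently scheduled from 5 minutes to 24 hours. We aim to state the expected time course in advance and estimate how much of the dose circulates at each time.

We expect values normalized to 5 minutes to exceed 100% over 2–4 hours, with few cells left at 24 hours. No initial dip is predicted, because cells leave the circulation before that sample. It lies in the trough, so treating it as complete recovery would inflate survival.

Weight-matched mice will receive equal doses of about one billion cells in 200 µl, mixed with about 20 µl of washed mouse red cells confirmed to fluoresce. The primary outcome will be:

Recovery = (human-to-tracer ratio in blood) ÷ (human-to-tracer ratio before injection).

Raw and normalized frequencies will accompany it. A pilot sampled densely from 1 minute will locate the trough, after which one baseline time will be fixed for all animals.

Values above 100% will be retained and, if the tracer is stable, interpreted as probable return of sequestered cells. We specify no peak height, since the rebound varies and the supporting evidence is limited. Any comparison of red cell quality will use leukoreduced cells, because rebound obscures clearance.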